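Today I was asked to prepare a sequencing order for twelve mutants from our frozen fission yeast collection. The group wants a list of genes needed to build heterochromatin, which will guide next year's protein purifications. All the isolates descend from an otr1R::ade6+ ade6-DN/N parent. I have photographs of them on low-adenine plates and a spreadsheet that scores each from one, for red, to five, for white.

A quick order for the twelve highest scores could send us off purifying chaperones and transcription proteins while the core heterochromatin mutants stay in the freezer. With ade6-m210, clr4∆ would look almost white. We have ade6-DN/N, where even that complete loss of H3K9 methylation gives pink. A whiter isolate may retain more heterochromatin. It might even have a silent reporter, as when misplaced heterochromatin in epe1∆ shuts off the pigment gene ade5.

So I need a plate before I need an order form. I'll streak the collection beside the parent and clr4∆ in our background, allow four days at 30 °C, and shortlist the pinks that resemble clr4∆. Other groups have had mixed results with these shades, so this also checks whether the pattern holds here.

RNAi mutants will be pink too. I'll look for strongly raised tlh RNA to identify general heterochromatin defects, then confirm loss of H3K9me2 at dg and tlh relative to act1. The isolates that pass will get the sequencing slots.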